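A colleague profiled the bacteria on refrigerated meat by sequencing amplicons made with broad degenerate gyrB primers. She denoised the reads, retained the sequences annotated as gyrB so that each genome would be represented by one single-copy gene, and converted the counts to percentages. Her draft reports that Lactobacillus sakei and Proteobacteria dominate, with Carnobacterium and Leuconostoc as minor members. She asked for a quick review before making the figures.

The filtering step could have produced this ranking. Such primers also amplify the paralogue parE, which commonly provides 60–95% of Carnobacterium and Leuconostoc reads, but only a minority for L. sakei and none for Proteobacteria. Removing it penalises her supposedly minor members severalfold. She should reassign the unfiltered reads against both genes, add each species' gyrB and parE counts without halving, and divide by the sample's total for both. Summing is unlikely to inflate them, which she can confirm with a mock community. The revised percentages will remain semiquantitative.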